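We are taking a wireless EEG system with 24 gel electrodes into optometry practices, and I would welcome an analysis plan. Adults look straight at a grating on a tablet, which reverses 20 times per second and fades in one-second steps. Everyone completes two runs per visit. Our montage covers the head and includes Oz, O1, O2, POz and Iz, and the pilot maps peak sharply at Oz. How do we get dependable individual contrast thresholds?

Re-reference every channel to the mean of those five occipital electrodes, once you have repaired any faulty ones. This works like a Laplacian, preserving part of the sharp peak while canceling activity common to the patch. Using all 24 as the reference would retain much of that activity and could add artifacts from frowning or fidgeting. Expect fewer microvolts, which is acceptable if the noise falls further.

Next, average the trial waveforms within each step and take their spectrum. Subtract the mean amplitude at 13–18 and 22–27 Hz from the 20 Hz amplitude, then divide by the standard deviation of those twelve bins to get z. Use each person's electrode with the best mean z in the higher-contrast half. Working toward fainter steps, take the last nonsignificant one that has at least three of its four predecessors above 2.33.

The benefit is not established for your hardware. Process the pilots with the whole-head reference too, and compare z-scores, missing thresholds and between-run ICC(3,1). If noise is mostly independent at each contact, the advantage may disappear.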